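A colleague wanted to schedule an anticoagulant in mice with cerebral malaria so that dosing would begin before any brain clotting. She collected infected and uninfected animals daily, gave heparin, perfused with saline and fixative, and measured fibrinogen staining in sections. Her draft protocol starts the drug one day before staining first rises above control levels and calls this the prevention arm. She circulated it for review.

The prevention arm may really be treating clotting that has already begun. Early coagula drift, attach loosely and dissolve. Heparin suppresses coagulation, and flushing probably removes whatever is loose, so these sections date stable deposition. Onset could be several days earlier, and equally flushed controls cannot expose the gap.

Before fixing the schedule, date onset in living, unheparinised mice alongside uninfected controls. Inject 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours before imaging, and label plasma with 2% Evans blue (4 mL/kg intraperitoneally). Under anaesthesia, thin the skull with pauses and irrigation. Take two-photon stacks at four to six sites and record for 15–45 minutes. Count bright moving aggregates separately from fixed occlusions, treating each mouse as one replicate.

Start preventive dosing ahead of the first excess of coagula. If the earliest session is positive, look earlier still.

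Washout has not been tested directly, so perfuse and stain the imaged brains to see what histology misses. Imaging reaches only superficial cortex, and deeper regions still need sections.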